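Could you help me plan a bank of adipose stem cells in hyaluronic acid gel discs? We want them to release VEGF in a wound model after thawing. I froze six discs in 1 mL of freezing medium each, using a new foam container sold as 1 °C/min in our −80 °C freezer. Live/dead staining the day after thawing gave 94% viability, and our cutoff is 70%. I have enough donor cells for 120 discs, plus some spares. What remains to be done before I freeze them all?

Find out how fast a vial really cools in that container before committing the donor cells. Containers with the same rating can differ about threefold in cooling time. Your 94% cannot settle this, because injured cells can stain as live on the first day, then fail to divide, release less VEGF and die later.

1. Put a logging probe rated for −80 °C in a dummy vial with 1 mL of freezing medium. Fill the other slots as you will for banking, and seal the lid around the wire.
2. Follow your full routine, including any refrigerator step. Record every one to five minutes until the temperature settles, and do about four runs.
3. Plot each run. Divide 30 °C by the minutes taken from −10 to −40 °C to get the rate. You want a gradual, repeatable fall, with about 30 minutes spent in that interval.
4. If it is much quicker, or reaches −80 °C within an hour, add insulation or thermal mass, or change containers. Then record again.
5. Write the load, starting temperature and shelf position into the protocol. Let the slowest run set the minimum wait before transfer to liquid nitrogen.
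6. Freeze spare discs this way, thaw them and allow a day of recovery in culture. At 24 and 96 hours after thawing, compare dead fraction, cell number, spreading and VEGF with unfrozen discs from the same batch.
7. Measure the discs and calculate total cells as density times gel volume, since shrinkage can masquerade as growth.

Proceed if viability holds, growth resumes and VEGF accumulates, even if it stays below the unfrozen level. The evidence that cooling speed itself causes the late damage is limited, and no ideal total cooling time is established, so let your pilot decide whether the setup suits this gel.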